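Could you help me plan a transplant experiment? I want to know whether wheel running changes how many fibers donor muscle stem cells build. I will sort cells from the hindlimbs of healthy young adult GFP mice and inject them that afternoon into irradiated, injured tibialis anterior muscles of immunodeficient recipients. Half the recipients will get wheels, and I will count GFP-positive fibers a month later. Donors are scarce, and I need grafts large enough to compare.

Your fiber counts will depend on how the cells are treated before injection. Dissociation switches on their stress kinases, p38 and JNK, within 40 minutes. Including the inhibitors SB202190 and SP600125 throughout isolation gives more cells, which survive and engraft better. A standard preparation would leave you with fewer injections and weaker grafts in both groups.

1. Prepare solutions at two strengths. Full strength is 10 µM SB202190 plus 2.5 µM SP600125, and low strength is a tenth of each.
2. Dissect the muscles into low-strength HBSS/BSA.
3. Mince, then digest at 37 °C with 2 mg/mL collagenase A, 3 mg/mL dispase II and full-strength drugs.
4. At 20 minutes, let the pieces settle and transfer 1 mL of the upper phase to ice-cold, full-strength HBSS/BSA.
5. Give the pieces 1 mL of fresh enzyme solution containing the drugs, digest for 20 minutes more, and pool.
6. Filter, lyse red cells, stain and sort at full strength, using low strength for washes.
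7. Inject equal numbers of live, freshly sorted cells, dividing each preparation between running and sedentary recipients.

Continuous exposure to both drugs deserves most of your attention. The timing and halfway transfer are practical, but neither is shown to improve yield or function by itself. Order these exact compounds, too. They probably help by limiting premature activation and death driven by the kinases, but other targets may be involved, so another p38 or JNK inhibitor might fail.

The engraftment gain is established in injured, immunodeficient hosts largely depleted of their own muscle stem cells, which is what your irradiated recipients should be. It is not established for other hosts or for aged or diseased donors. Your design fits, so isolate every donor's cells with both drugs.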